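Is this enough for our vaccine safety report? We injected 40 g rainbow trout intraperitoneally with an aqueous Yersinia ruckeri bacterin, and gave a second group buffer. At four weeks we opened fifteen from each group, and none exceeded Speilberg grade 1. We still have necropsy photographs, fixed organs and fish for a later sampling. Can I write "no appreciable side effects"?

**Best answer:** Reading safety from Speilberg grades is customary, but they mainly measure adhesions. Pigment counts only at grades 5–6, whereas trout can develop it without adhesions, even after aqueous bacterin. For now, write "minimal adhesions at four weeks; pigment, fluid and microscopic lesions not separately assessed."

Revisit your photographs, and next time grade pigment and adhesions separately (0 none, 1 single, 2 moderate, 3 extensive), inspecting fat beneath the injection site. Those scores still miss fluid and fibrin, so record distension and abdominal fluid, and stain sections with martius scarlet blue. Compare everything against same-day controls.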